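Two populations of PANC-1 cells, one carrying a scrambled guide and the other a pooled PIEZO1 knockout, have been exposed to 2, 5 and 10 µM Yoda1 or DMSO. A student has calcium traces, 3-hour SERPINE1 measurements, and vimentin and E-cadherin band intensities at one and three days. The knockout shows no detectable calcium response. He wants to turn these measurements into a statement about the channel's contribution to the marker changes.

A band intensity reflects synthesis and degradation throughout the exposure, through every route the compound affects. A calcium trace samples only minutes of channel activity, so it cannot determine what happens to that band.

For one endpoint, let the vehicle level be B. As a simple model, suppose Yoda1 multiplies it by P through PIEZO1 and by Q through other routes. Treated controls then give B × P × Q. True null cells, with their own baseline B′, give B′ × Q.

First, divide by each genotype's time-matched vehicle to cancel baselines. Next, take logarithms, obtaining log P + log Q in controls and log Q in knockouts. Finally, divide:

R = log(treated/vehicle in knockout) / log(treated/vehicle in control) = log Q / (log P + log Q).

Thus R is zero for complete dependence and one for none. Crucially, P and Q belong to a particular endpoint, dose and time. R is often near zero even after four days, yet it can be low for early transcripts and substantial for proteins at 24–72 hours. Evidence for such persistence is thin and laboratories differ, so estimate every R in your own cells.

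Use at least three independent, side-by-side experiments. Report intervals, because R becomes unstable as its denominator shrinks, and test the genotype-by-treatment interaction on log values, matched by experiment.

Then check the assumptions. The cells must be otherwise comparable, so examine baselines, ATP-evoked calcium and EGF-driven marker induction. The channel must be absent, so genotype the pool, use low passages, and verify calcium loss at each passage up to 10 µM. Corroborate with siRNA, and use an intracellular chelator for early responses.

Any functional cells in the pool carry some P into the numerator, where it resembles Q. Repeat in validated null clones before calling a residual off-target. Claim only the eliminated portion for PIEZO1, emphasizing strong responses with low R.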